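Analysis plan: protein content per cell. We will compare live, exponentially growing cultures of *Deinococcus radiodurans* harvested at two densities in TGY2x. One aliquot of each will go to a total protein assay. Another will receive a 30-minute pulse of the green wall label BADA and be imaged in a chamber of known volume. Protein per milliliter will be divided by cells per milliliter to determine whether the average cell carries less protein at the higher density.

Counts will require a Nile Red counterstain. In these cells, BADA labels the outer wall but can leave septa dark. Sisters counted as one would inflate protein per cell, doubling it if every cell were merged with its sister.

We will incubate with 31 µM BADA for 15 minutes at 30 °C with agitation, add 15 µM Nile Red for another 15 minutes, rinse in medium and image immediately. Because red is noisier, we will inspect the channels separately. Compartments divided by a complete red septum will enter the denominator as two cells.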